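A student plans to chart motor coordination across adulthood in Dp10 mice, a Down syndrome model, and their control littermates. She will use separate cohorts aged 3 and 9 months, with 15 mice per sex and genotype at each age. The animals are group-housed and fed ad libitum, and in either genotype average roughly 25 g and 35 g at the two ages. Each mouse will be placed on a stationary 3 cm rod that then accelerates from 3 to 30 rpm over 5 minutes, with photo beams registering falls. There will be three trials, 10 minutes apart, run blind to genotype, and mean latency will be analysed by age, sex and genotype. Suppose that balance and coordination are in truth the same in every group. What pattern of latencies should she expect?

Latency on a rotarod reflects the body being carried as well as the skill of the mouse carrying it. A heavier mouse has more weight to support, generally without a matching gain in grip, and its bulk sits less securely on a 3 cm rod. As the rod accelerates, it tends to fall sooner. Her older mice are about 40% heavier, which is a substantial difference for this task, and blinding does nothing to remove it.

It would not take much to produce an apparent age effect. The rod gains 5.4 rpm per minute, so falling at a speed just 3 rpm lower costs about 33 seconds. As a rough estimate, a 10 g difference could cost tens of seconds, which 60 mice per age could readily detect. Males are usually heavier than females of the same age, so the same bias should affect the sex comparison. It should not create a genotype difference, because the genotypes weigh about the same at each age.

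Heavier mice may also tire more over three trials, but runs of at most five minutes with ten-minute rests should make that a minor addition. Using separate cohorts means that practice at 3 months cannot improve the later scores.

She should therefore expect shorter latencies at 9 months than at 3 months in both genotypes, probably shorter latencies in males than females, and no systematic genotype effect or age-by-genotype interaction. This would look like an age-related loss of coordination even though none exists. She should weigh every mouse at testing and examine latency against weight within each age and sex before using weight as a covariate. If the ages barely overlap in weight, that adjustment will be an extrapolation, so any claim of decline would need support from a less weight-sensitive measure, such as foot slips on a suitably wide beam.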